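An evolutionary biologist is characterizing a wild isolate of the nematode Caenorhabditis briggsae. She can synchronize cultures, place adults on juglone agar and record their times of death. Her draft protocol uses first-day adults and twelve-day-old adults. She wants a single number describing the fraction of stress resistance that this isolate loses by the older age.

Time to death reflects both absorbed dose and defenses, and either can change with age. Let T₁, Tₚ and T₁₂ be median survival on day 1, at the most resistant age and on day 12. Then:

T₁₂/T₁ = (Tₚ/T₁) × (T₁₂/Tₚ).

Her endpoint ratio thus multiplies any early gain by the fraction later retained. In C. elegans on acute juglone, the gain up to about day 3 can be large enough that day 12 still beats day 1. Changing uptake is an untested explanation, and defenses may truly improve. Either way, only the second factor describes decline:

Fraction lost = 1 − T₁₂/Tₚ.

Finding Tₚ requires intermediate ages. She should expose days 1, 3, 5, 8 and 12 simultaneously on fresh agar, prevent internal hatching, and score at least three independent sets of twenty per age hourly. Parallel paraquat and heat series will show whether the shape extends beyond juglone.

Findings vary among labs even for C. elegans, so she must pilot dose and staging to learn whether C. briggsae rises at all.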